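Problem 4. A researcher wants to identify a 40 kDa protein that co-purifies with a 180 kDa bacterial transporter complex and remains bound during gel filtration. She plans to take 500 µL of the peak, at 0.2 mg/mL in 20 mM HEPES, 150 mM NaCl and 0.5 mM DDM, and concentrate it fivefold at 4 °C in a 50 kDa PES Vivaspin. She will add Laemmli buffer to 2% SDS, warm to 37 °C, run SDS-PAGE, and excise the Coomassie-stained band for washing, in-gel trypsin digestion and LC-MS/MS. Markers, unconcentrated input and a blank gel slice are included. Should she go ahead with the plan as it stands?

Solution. The apparent difficulty is that a 40 kDa protein is being concentrated over a 50 kDa membrane. What matters, however, is the size of the species in solution. The protein stays bound through gel filtration, so it travels in a particle of roughly 220 kDa plus detergent, which the membrane will retain. The buffer is unchanged, the sample is cold, and raising the protein concentration favours association. SDS separates the partners only after filtration is finished.

Next consider the detergent. At 0.5 mM, DDM is above its critical micelle concentration of about 0.17 mM, and its micelles may be largely retained. Even complete retention gives only about 2.5 mM, or 0.13%, apart from detergent bound to the protein. This is unlikely to disrupt the complex during a short spin, and 2% SDS is a large excess over it. Electrophoresis and washing of the gel piece then remove the detergent and salt that would interfere with mass spectrometry.

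The amount of material is also sufficient. She starts with 100 µg and ends with about 100 µL at 1 mg/mL. At one copy per complex, the unknown contributes around 18 µg, so loading 10 µL of concentrate supplies nearly 2 µg. That is an obvious Coomassie band and far more than LC-MS/MS needs, leaving room for adsorption losses or partial occupancy. The unconcentrated input provides a comparison if recovery is unexpectedly poor.

Finally, warming to 37 °C instead of boiling suits a membrane transporter, whose hydrophobic subunits can aggregate at high temperature. SDS should still release the partner, and slightly anomalous migration would not prevent identification, which rests on peptide sequences. The blank slice will help distinguish handling contaminants from proteins belonging to the band.

She should go ahead with the plan as it stands. It is very likely to identify the protein, and it needs no additional steps.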